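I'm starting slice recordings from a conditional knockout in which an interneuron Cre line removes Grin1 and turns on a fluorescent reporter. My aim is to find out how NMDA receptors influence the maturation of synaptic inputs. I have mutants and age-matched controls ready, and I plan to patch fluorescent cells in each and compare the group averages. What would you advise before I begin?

Fluorescence and gene deletion arise from separate recombination events, so labeled cells can keep their receptors and dilute your averages. In neurogliaform cells, Nkx2.1-Cre removes nearly all synaptic NMDA current, whereas Htr3A-Cre leaves only about a quarter null and half within the control range, even in older pups. Evidence is limited, so pilot your own cross. Unless loss proves uniform, divide peak NMDA by peak AMPA current in every cell, split cells at the lowest matched control ratio, and analyze the groups separately. Use the escapers as controls within the same slices.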